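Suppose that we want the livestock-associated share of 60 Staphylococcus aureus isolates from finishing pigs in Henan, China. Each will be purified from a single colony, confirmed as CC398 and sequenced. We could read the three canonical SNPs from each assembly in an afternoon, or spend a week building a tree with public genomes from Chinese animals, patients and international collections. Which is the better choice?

The usual worry is that CC9, common on Chinese farms, will contaminate the set, but purification and CC398 confirmation dispose of that. More consequential is that the quick route identifies a broad group through features of a single branch. Relatives that lack those features are then given another identity. In hybrid fruit flies, an antibody that binds only one parent species' germ-cell protein makes ovary regions look empty when their cells express the other parent's version.

The SNPs similarly recognise just the livestock lineage prevalent in Europe and North America. Reading them from excellent assemblies would still understate the livestock share, and could suggest that people had recently infected the pigs.

Spend the week, because China has a separate animal-adapted clade, including pig MRSA, that types as "human". Mask recombination in the core-genome alignment, and include methicillin-susceptible animal isolates, which make up most of that clade. Use the SNPs only to locate the classic livestock branch, and do not label everything else human. Call an isolate regional livestock when it clusters with the regional animal genomes and lacks a complete immune evasion cluster (scn, chp, sak), with tet(L) rather than tet(M) as support. Add the two livestock groups together, and report uncertain placements as unresolved.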